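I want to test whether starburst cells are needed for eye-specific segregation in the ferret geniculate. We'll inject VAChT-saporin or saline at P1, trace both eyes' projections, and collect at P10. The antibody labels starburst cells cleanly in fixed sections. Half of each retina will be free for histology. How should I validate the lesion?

Your claim names one cell type, but the evidence for selectivity comes from fixed tissue. What an antibody binds there need not match what its toxin kills during development, so validation has to reach cells you have no reason to expect are harmed.

Here the known danger lies in another layer. In ferret kits treated during their second week, this kind of conjugate can remove horizontal cells as thoroughly as starburst cells, despite normal-looking photoreceptors and survival of most ganglion cells. Nobody knows why, and your regimen may differ. If you missed such a loss, you would credit any geniculate change to starburst cells without grounds.

Cut your half retinas vertically, which shows every layer and leaves enough sections for several stains. Use ChAT first, calretinin second to include both horizontal cell types, and Brn3a third, with DAPI for thickness. At matched eccentricity, count each class per millimeter, looking for horizontal cells along the outer edge of the inner nuclear layer. Compare each fractional loss with the starburst loss, using animals as replicates, and verify surprises with a second marker. If another class is badly depleted, present the tracing as the outcome of a mixed retinal lesion, with the starburst contribution unresolved.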